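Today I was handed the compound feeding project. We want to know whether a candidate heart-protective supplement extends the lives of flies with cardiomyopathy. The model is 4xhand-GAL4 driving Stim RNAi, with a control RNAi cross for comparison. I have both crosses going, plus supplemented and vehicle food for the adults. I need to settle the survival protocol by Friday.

I should first ask what kills these flies. The hand driver reaches the wing hearts too, and that is probably why Stim knockdown leaves wings blistered or torn. If those wings catch in the medium, a supplement that merely firms up the food could look protective. A real cardiac benefit could also be hidden by early accidents. Normal-winged controls would reveal neither problem.

So I will remove both wings from everyone in all four arms on eclosion day, using equally brief CO₂ and logging damage beforehand. I need three independent cohorts of about 30 per arm, with sexes apart and at most ten per vial at 25 °C. I will flip and score every three days. On each food I will take control median minus knockdown median from Kaplan–Meier curves, then ask whether the supplement narrows that gap.

Intact wings can inflate this model's deficit around 2.5-fold, though the evidence is slim, so I will run winged vials to check. Any rescue needs confirming with tinC-GAL4, which spares wings, and with contractility measurements.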